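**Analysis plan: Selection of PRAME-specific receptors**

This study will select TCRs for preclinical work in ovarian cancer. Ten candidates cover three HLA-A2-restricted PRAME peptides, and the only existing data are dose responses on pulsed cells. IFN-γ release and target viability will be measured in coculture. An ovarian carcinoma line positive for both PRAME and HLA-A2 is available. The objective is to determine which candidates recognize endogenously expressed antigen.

The ovarian line alone will not determine exclusion, because its antigen level or cell background could conceal responses to an entire epitope. The initial screen will also include an unrelated HLA-A2-positive line expressing abundant full-length PRAME, with antigen-negative versions of both.

A target will qualify for an epitope once any TCR against that epitope responds antigen-specifically. Candidates will be classified as nonrecognizing only on qualified targets. Where no target qualifies, candidates will be reported as unresolved and retested with higher expression and a further background. Reactivity to antigen-negative cells will be disqualifying.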